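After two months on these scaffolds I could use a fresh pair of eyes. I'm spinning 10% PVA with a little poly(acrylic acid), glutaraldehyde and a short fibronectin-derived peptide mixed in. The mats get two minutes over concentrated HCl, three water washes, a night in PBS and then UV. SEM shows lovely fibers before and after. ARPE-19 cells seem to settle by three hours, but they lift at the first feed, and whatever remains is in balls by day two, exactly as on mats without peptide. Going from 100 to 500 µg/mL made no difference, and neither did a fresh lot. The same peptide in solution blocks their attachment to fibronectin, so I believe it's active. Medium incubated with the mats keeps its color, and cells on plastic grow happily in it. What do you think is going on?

My best bet is that the peptide washes out in the water and PBS, leaving the cells on bare PVA, which they can't grip. Acid vapor makes glutaraldehyde crosslink PVA very well, but it doesn't secure the peptide. That would explain why neither more peptide nor a fresh lot helped. Your conditioned medium test argues against leaching acid or toxicity.

Put freshly cured mats straight into 1 M NaOH (corrosive) for 12 hours at room temperature, before any water or buffer. This keeps blended peptide in these fibers, though the mechanism is unclear and you should check that yours tolerates base. Wash with medium until the pH stays at that of fresh medium, then UV and seed. Go back to 100 µg/mL to start.

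If that fails, I'd spin without peptide and couple it afterward to the poly(acrylic acid):

- Cure and wash as usual, then activate for 15 to 20 minutes with fresh 50 mM EDC and 25 mM NHS in MES, pH 5.5.
- Rinse quickly and add peptide at 100 to 200 µg/mL in PBS, pH 7.5, for two hours at room temperature. Avoid Tris, which competes.
- Quench with 0.1 M ethanolamine, pH 8, and wash well. Do the UV before coupling and use sterile solutions thereafter.

The next possibility is that the peptide stays but is buried or held too close to the polymer for integrins to reach. Your blocking assay only shows that it works when free. Surface coupling solves burial, while a version with a PEG spacer and a single terminal amine solves reach. Less likely, the mats swell into something too soft to support spreading, which dry SEM would hide. Look at one wet, and lengthen the cure if it has become a gel.

To separate loss from inaccessibility, spin in a little fluorescently labeled peptide, keeping its amine free, and compare the mat and neutralized washes before and after an overnight soak in PBS or NaOH. Alongside, seed your current mats and NaOH-treated mats with and without peptide, since base alone can alter adhesion, and judge them after the first feed. If you move to coupling, compare surface-coupled mats, activated and quenched blanks, and mats coupled with fibronectin at 20 to 50 µg/mL.

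If only fibronectin works, move to the spacer or a cyclic RGD. If that fails too, stain with toluidine blue against plain PVA to check that the carboxyls survived washing. Weak staining calls for more poly(acrylic acid), anchored by heating at 130 to 140 °C for an hour.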